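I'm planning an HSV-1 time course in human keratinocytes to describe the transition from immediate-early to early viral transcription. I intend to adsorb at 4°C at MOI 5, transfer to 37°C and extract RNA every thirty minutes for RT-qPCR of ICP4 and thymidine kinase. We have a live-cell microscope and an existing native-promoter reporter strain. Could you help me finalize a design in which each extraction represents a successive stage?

Cells that take up HSV-1 at the same moment do not begin expressing its reporter at the same moment. Following cold adsorption and a shift to 37°C, onset extends beyond three hours, with about an hour separating the first and third quartiles. A similar spread in your cultures would put several stages into each half-hourly extract.

In Vero cells at MOI 20, warming to 39°C tightens a CMV-driven reporter. Temperature gives the main improvement, while increasing MOI from 5 to 20 at 37°C chiefly shortens the time from earliest to median onset. However, the CMV promoter is itself sensitive to heat, and late viral expression gains no clear synchrony. Whether warming helps native immediate-early or early genes, keratinocytes or your lower dose remains open, so let a pilot decide.

1. Fix the dose you will actually use. Choose 20 if practical, and keep it identical in the pilot and the main experiment.
2. Adsorb your native-promoter reporter strain to replicate wells for one hour at 4°C.
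3. Warm one set quickly to 37°C and another to 39°C, and hold both. Include time-matched mocks, especially at 39°C, where heat can alter host responses.
4. Image every ten minutes, scoring each cell's first detectable signal against a common threshold. This tells you how wide the spread is, though not what produces it.
5. If nearly all infected cells turn on within a thirty-minute window at 37°C, retain that temperature.
6. If only 39°C meets that standard, stain your native transcripts in single cells across the onset period at both temperatures. Switch only if transcription also starts more uniformly, because a brighter reporter can look better synchronized merely by crossing the threshold faster.
7. If neither condition qualifies, space the extractions further apart or measure individual cells.

Run the pilot before collecting the RNA series. If it calls for intervals too wide to resolve your transition, stay at 37°C and use single-cell RNA staining as your main assay.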